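Interpreting mutants that stop switching under strong stimulation

In a bacterial chemosensory pathway that controls cell reversals, a mutant that has lost a brake can reverse more than wild type at low stimulus yet stop reversing at high stimulus. Anyone who tests only at a dose giving plentiful wild-type reversals can then mistake an inhibitor for a required activator.

This happens in pilus-driven Myxococcus xanthus on carboxymethylcellulose when the inhibitory receiver domain of the kinase FrzE is disabled. Wild-type reversals plateau at 0.15% isoamyl alcohol, whereas the mutant stops reversing above about half that dose.

The collapse depends on strong drive through the pathway. The mutation also sharply reduces reversals when a hyperactive receptor replaces the alcohol, so toxicity cannot be the whole explanation. Deleting the positive regulator FrzZ partly restores high-dose reversals. Excess downstream signal may disable the switch, or the receiver domain may be needed to reset it under strong input.

In general, a low switching rate at one dose cannot tell you whether signal is too low or too high. Neither the collapse nor its threshold should be assumed for another brake or circuit, but extra doses are cheap, so include them by default in any similar system.

Run the mutant, wild type and a pathway null at zero stimulus and at about a quarter, half and all of the wild-type saturating dose. Confirm that the cells still move, and look for a mutant curve that starts above wild type and falls below it.

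Pilus-driven cells make stick-slip movements that mimic reversals. One workable way to exclude them is to image every 15 seconds, track each cell for at least 10 minutes, and count only direction changes accompanied by a pole switch of FrzS-YFP. This could miss very fast or incomplete switches.

Build extra strains only if the curve or other evidence points to inversion. A hyperactive receptor without chemical stimulus is a workable second means of activation, though it gives only one level of drive. To restore switching, first try deleting a nonessential positive regulator and repeating the titration. Rescue would fit excess signaling without proving it.

The usual approach remains right for wild type, where 0.1–0.15% isoamyl alcohol gives countable reversals, and under weak pathway drive, where losing the brake raises output as expected.

If the mutant exceeds wild type and never falls below it, read it as lacking an ordinary inhibitor over that range. If it stays low or rises to a lower level, favor loss of a positive component, unless basal signaling is already high, in which case reduce that and retest. If it starts high and then collapses, report the whole curve and do not call the regulator a required activator.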